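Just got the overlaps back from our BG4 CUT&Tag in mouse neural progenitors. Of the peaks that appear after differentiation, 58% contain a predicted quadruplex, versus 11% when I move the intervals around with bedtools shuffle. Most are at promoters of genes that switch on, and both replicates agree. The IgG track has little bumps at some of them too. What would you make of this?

The signal may well be real, but 58% versus 11% doesn't yet show that it comes from quadruplexes. Promoters are GC-rich and full of motifs, so almost any promoter set beats a genome-wide shuffle. Tn5 also favours open chromatin, so newly active promoters can gain reproducible peaks without BG4 binding. Your IgG bumps hint at that.

I'd work through it in this order.

1. Fix the background. Compare your promoter peaks with equally sized windows from promoters that also switch on but gain no peak, matched for GC, CpG island status, expression and distance from the start site. Treat distal peaks separately. If those controls also approach 58%, promoter composition explains the overlap.

2. Quantify the IgG. Count BG4 and IgG fragments over one merged peak set in both states, and ask whether BG4 rises more. IgG libraries are often too sparse to settle this, so also plot BG4 change against ATAC change, using public data if necessary. Motif-containing sites should gain more than motif-free sites that open equally.

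3. Look within the peaks. Motifs concentrated around summits, and signal that increases with G4Hunter score at matched GC, both favour specific binding. Check too that the new peaks gain signal in DESeq2 or DiffBind, since some will just have crossed the calling threshold.

If the effect survives, test a handful of sites by BG4 ChIP-qPCR in both states, which avoids Tn5, with induced, motif-free promoters as negatives. For the next CUT&Tag, add a third replicate and preincubate BG4 with either a folded quadruplex competitor or a non-folding control. Only the folded one should suppress specific peaks. Keep the Tn5 binding, washes and tagmentation at 300 mM NaCl to limit the accessibility background.

If BG4 simply tracks ATAC, these data can't separate folding from opening. Even with specific binding, you would need a time course to say that folding precedes activation.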